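A molecular modeller would naturally assume that a hydroxyl on glucose needs the same correction as one on a small alcohol. Yet I read that the AMOEBA model's customary reduction of a charge-shape term leaves dilute glucose too weakly hydrated, at least against an uncertain experimental reference. What looks like a property of the chemical group is a fit to one family of molecules. A shared name doesn't guarantee shared numbers.

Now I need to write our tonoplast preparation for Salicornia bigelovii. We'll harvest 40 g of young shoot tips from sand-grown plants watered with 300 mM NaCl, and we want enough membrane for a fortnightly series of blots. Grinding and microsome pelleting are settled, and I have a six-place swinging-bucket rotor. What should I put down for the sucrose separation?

The temptation is to look up a value for something with the same name in a different setting. I'd be treating tonoplast as the modeller treats hydroxyls, with the standard 22% step as my correction factor and the usual laboratory plants as my alcohols.

As it happens, tonoplast in these shoots is heavier than that recipe allows: an estimated 1.11–1.13 g/mL, about 26–31% sucrose. High protein content might be why, though that's unproven. Collecting above 22% would cost me most of each harvest.

So I won't assume that it's the lightest membrane. The first batch goes on a continuous 20–45% (w/w) gradient, at 100,000 × g and 4°C for about 14 hours. I'll take twelve fractions, record their densities, and blot for V-ATPase, plasma membrane H⁺-ATPase and thylakoid PsbA. The routine protocol will keep the same buffers and collect between two steps flanking my own V-ATPase peak, even if that differs from the estimate.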